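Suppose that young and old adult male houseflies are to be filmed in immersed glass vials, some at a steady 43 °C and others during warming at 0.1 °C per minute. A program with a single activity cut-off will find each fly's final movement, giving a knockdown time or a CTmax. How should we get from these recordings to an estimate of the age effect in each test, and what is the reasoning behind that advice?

An observer records the last visible movement at time M. The program records the last signal above its cut-off at time A. Define d = A − M. At steady heat, the knockdown error is d. On a ramp, temperature equals starting temperature plus rate times time, so the CTmax error is rate times d. Here, twenty minutes late adds 2 °C.

Missing real movement makes d negative, while registering something after movement ends makes it positive. Nothing forces two assays to share a sign, and in submerged houseflies they don't. Automated knockdown comes up to about half an hour early, while CTmax with the same cut-off comes out high. Subtracting the negative steady-heat offset from ramp times would therefore enlarge the error.

The reversal is known, but its cause is not. Faint twitches may go undetected, and bubbles or flicker may register after coma. The high readings could also come from disturbances in particular recordings, rather than from ramping or the shared cut-off.

So d must be measured. Hand-score some videos from both ages in each assay, calculate d, and test method and method-by-age effects separately by assay. Keep automated values where the methods agree. Report a constant offset and compare ages only within that assay. Where d changes with age, use manual scoring.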